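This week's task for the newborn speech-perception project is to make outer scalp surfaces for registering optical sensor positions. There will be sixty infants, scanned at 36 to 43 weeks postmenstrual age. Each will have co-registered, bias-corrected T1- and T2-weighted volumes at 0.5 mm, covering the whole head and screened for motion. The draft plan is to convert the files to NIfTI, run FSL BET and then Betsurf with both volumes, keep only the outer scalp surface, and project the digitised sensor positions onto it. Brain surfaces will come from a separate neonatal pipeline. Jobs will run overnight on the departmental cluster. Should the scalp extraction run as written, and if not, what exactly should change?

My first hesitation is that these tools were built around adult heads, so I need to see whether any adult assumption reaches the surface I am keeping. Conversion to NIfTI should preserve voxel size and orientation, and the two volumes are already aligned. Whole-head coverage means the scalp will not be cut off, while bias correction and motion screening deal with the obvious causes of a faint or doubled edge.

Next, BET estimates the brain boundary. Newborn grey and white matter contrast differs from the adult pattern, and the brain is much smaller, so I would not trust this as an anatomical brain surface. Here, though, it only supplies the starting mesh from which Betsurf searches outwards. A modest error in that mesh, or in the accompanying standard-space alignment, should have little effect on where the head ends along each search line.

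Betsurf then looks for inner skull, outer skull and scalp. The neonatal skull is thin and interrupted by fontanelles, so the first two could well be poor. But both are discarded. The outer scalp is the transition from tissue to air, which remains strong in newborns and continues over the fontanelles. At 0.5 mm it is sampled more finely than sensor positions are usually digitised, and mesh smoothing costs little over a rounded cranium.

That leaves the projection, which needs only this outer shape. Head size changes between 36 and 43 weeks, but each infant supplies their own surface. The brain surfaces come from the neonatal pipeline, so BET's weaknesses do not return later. During projection, each sensor moves onto a nearby patch of mesh, so a local dent or bulge becomes a position error however good the average fit is. That patch was placed using intensities along a search line, and I am supplying two sets of them. Do both mark the skin equally well? The scalp is usually clearer on T1, so I cannot take it for granted that T2 helps.

That is as far as I can reason. Whether the software ignores a weaker image or suffers from it had to be learned by trying it. In newborns, including T2 tends to roughly double Betsurf's scalp error, though the mechanism is unproven. Simple T1 thresholding tends to do about as well as T1-only Betsurf overall, with much smaller extreme errors. The evidence is thin, so I would treat the sizes as a guide.

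I would remove T2 from this step, given the risk of misplaced sensors, and build the scalp by Otsu thresholding of T1 and filling in all three planes. Before projection, I would overlay each boundary on its scan to catch local departures.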